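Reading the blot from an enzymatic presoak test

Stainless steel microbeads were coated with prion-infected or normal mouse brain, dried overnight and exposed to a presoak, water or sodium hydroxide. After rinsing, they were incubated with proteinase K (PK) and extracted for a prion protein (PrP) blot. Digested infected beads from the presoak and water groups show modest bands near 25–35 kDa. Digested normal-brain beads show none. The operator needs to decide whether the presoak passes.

Such bands can arise when disease-associated PrP meets the protease while still stuck to steel. In liquid, PK trims it by 6–8 kDa to a core of about 19–30 kDa. After drying on steel, it can lose intensity without changing position. The surface may shield cleavage sites, but that explanation is unproven. Dismissing these bands as failed digestion risks passing contaminated beads.

The deciding test is whether signal persists on infected beads while vanishing from matched normal beads. Verify this as follows.

1. Confirm that the two bead types were coated, dried and washed identically.
2. Run each with and without PK, and do the same for both free homogenates. Start at 25 µg/mL for 30 minutes at 37°C, with enough shaking to suspend the beads.
3. Put reducing sample buffer into the whole digest to retain released fragments. Heat for 10 minutes at 95°C and load equal bead equivalents of the supernatant, which must be handled as infectious.
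4. Use a core antibody and read both size ranges.
5. Check that PK clears normal homogenate and produces the shifted core in infected homogenate.
6. Check that both types of water-treated beads show PrP without PK, and that the normal beads clear with it. A barely visible starting signal makes clearance meaningless. If normal beads retain bands, titrate PK until they disappear.
7. When these controls hold, record PrP surviving on infected beads as resistant, whatever its position and without a fixed intensity cutoff.

On that basis, this presoak has left residual contamination. Compare it with the water and sodium hydroxide groups, and confirm seeding activity by adding beads to a real-time quaking-induced conversion assay. A blank lane would not prove loss of infectivity without a bioassay.

The unshifted pattern rests on narrow, qualitative evidence. Establish it with your own strain, surface and digestion conditions.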